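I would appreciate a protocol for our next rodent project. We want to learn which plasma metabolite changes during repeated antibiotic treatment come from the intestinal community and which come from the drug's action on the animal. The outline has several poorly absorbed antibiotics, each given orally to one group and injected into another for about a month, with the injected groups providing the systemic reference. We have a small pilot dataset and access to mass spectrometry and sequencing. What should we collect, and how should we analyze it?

Above all, test whether the injected groups qualify as a reference. Poor absorption and renal clearance do not guarantee that bacteria escape exposure. In rats, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much like oral treatment.

1. Include untreated animals and a vehicle group for each route. Bleed on days 7, 14 and 28, keeping fasting and clock time constant. Size groups from your pilot variance, because cholic acid can vary about a thousandfold among controls.

2. Measure fecal drug and community composition in every arm. Metabolites can move even when overall composition hardly changes.

3. Calculate log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and animal as a random effect, then contrast each arm with its vehicle.

4. Read the markers separately. Expect hippuric acid to fall by either route, up to roughly fivefold orally. With vancomycin or roxithromycin, expect secondary bile acids to fall too, usually less after injection. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but the lack of a rise does not exclude microbial effects.

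5. Cluster the contrast t-values of responsive metabolites using Ward's method. If an injected arm sits among the oral arms and several secondary bile acids fall on repeated days, do not subtract it. That could remove part of the microbial effect you want. Report each route against its vehicle instead.

6. Review kidney injury markers before crediting bacteria with hippuric acid changes. Vancomycin and streptomycin can be nephrotoxic, and making hippuric acid also requires host glycine conjugation.

These expectations rest on limited evidence in male rats, and biliary delivery is unconfirmed, which makes your fecal measurements important. Subcutaneous streptomycin can look more systemic, but that could reflect either drug or route, so switching to subcutaneous dosing is no proven remedy. Verify each drug, schedule and species yourself.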